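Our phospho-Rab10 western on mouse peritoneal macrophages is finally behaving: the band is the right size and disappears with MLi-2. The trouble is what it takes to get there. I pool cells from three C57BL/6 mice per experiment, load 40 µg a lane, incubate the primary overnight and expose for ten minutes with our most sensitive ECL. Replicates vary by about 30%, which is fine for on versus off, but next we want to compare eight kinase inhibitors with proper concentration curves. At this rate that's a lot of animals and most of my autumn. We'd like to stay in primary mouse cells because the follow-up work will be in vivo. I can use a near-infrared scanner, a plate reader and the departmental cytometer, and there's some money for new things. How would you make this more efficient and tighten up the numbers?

I'd switch to bone marrow-derived macrophages and two-colour near-infrared blots. One mouse typically gives tens of millions of cells after seven days in 20 ng/mL M-CSF, and frozen marrow lets you repeat experiments without new animals. Check the MLi-2-sensitive signal first, as it may differ from peritoneal cells.

Seed about a million cells per well in 12-well plates, treat for one to two hours, and lyse directly in 50 µL with protease and phosphatase inhibitors. Detect phospho-Rab10 and total Rab10 together using antibodies from different species, which should remove much of the loading and transfer variation. Check linearity from 10 to 40 µg, since near-infrared may be less sensitive than your best ECL. If it's too faint, chloroquine or LLOMe boosts phosphorylation, though stimulation may shift potency.

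Mouse macrophages make relatively little LRRK2, so another option is marrow from BAC transgenics overexpressing unmutated mouse Lrrk2 (JAX 012466), whose macrophages reach roughly human levels. Phospho-Rab10 may not rise in proportion, so compare them with wild type, with and without MLi-2, before committing.

Run eight concentrations in threefold or fourfold steps, scaling each gel between DMSO and 1 µM MLi-2, and repeat with three independent mice.

That is still about 24 gels, so spend some money trialling a plate immunoassay for LRRK2 phospho-Ser935, checking mouse reactivity and reader compatibility. It can rank type I inhibitors, leaving Rab10 blots for confirmation, but misses type II compounds. I'd skip flow, because such a weak signal is unlikely to give usable curves. Finally, confirm your best two compounds in wild-type peritoneal cells, since overexpression can also shift potency.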